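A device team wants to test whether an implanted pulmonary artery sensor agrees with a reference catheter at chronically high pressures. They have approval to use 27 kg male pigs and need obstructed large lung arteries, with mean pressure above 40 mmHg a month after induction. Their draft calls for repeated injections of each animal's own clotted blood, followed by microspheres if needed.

**1. Will the draft reach the required range?**

It probably will not. Pigs dissolve the clot, and microspheres travel to small vessels. Even adding short silk snippets tends to give mild hypertension. Long silk forms durable, fibrin-coated plugs in main and lobar arteries, probably by tangling, and needs no clot, beads or drugs.

**2. What should the team do instead?**

They should flush 15 cm strands of sterile size 0 silk through a 6 Fr pulmonary sheath, each in its own 10 mL of saline, usually 15–30 per session. Three weekly sessions treat the left, right and left sides, leaving the right cranial lobe open. Four weeks afterward, mean pressure should be about 50 mmHg.

**3. When must injection end?**

It ends once mean pulmonary pressure passes 40, 45 or 50 mmHg in the respective sessions, or earlier with falling cardiac output, mean systemic pressure below 60 mmHg or complete occlusion. Fatal right ventricular failure remains possible. Experience is limited, so a pilot with angiography should precede the sensor work.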